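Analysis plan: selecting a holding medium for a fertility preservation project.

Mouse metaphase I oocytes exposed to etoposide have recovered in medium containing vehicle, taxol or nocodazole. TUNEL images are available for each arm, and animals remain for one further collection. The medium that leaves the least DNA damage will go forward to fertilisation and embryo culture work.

The customary ranking by lowest TUNEL intensity could select a medium that leaves the DNA broken. Damaged bivalents held without microtubules become disorganised and can stain more weakly than those that are repairing, probably because the enzyme is excluded. Undamaged drug controls and samples fixed straight after etoposide can both miss this, so neither will count as validation.

1. Before ranking, we will score the recovered spreads for cruciform shape. Arms that differ structurally will not be ranked by TUNEL.
2. The remaining collection will supply undamaged, freshly damaged and recovered oocytes in every medium, for SMC3 and SMC4 staining and alkaline comets. Conclusions about double-strand breaks will also require neutral comets.
3. The endpoint will be the comet signal remaining in each replicate, calculated as (recovered − undamaged)/(freshly damaged − undamaged). TUNEL will be processed identically for comparison.
4. A medium will displace vehicle only if the comets show less residual damage.

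Weak staining of disorganised chromosomes will be recorded as probable under-detection, with no numerical adjustment because none is established. If the comets fail, selection will be deferred.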